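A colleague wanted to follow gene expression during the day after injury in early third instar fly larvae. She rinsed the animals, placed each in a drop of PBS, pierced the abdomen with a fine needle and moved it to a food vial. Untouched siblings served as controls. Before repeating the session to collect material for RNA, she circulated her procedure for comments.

Pricking in PBS is the natural choice, but it regularly lets the pressurized body expel gut and fat body through the hole. That costs animals and damages the organs being measured. A finer needle or more practice cannot be relied on to stop it.

She should change the medium to mineral oil, which keeps the organs inside. She can submerge larvae in 50 µL on about eight layers of parafilm and pierce the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. They should then stay in the oil, on ice, for ten minutes before going onto fresh food. The unwounded siblings need the same oil and cold, or handling will be confounded with injury. If she later adds infection, the bacterial dip comes before the oil.

She should discard larvae with protruding tissue and sample wounded animals only if they carry a melanized clot. Support for oil is qualitative, so she should try both media, counting extrusions after the hold and survivors the following day.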